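In budding yeast, blocking nuclear export with mex67-5 at 37°C depletes spliced RPL22B mRNA even without an added repressor. Repression by overexpressed RPL22A, plainly visible at 25°C, becomes masked. The usual comparison of overexpression with empty vector can therefore make a working regulator look inactive.

The nuclear exosome nuclease Rrp6 contributes to this loss. Deleting RRP6 in export-blocked cells raises both spliced and unspliced RPL22B and makes repression visible again, although full recovery of the transcript is not established.

Results differ between labs, so check your own target first. Do the same for other export blocks, such as anchor-away, where the effect is not established. Grow empty-vector mex67-5 cells at 25°C and measure spliced RNA before and after your planned shift to 37°C. One way is a Northern blot with SCR1 as the loading control.

If enough remains to measure a severalfold drop, keep RRP6 and use the usual comparison. That comparison is also right when export is working. If the control nears the detection limit, a lack of repression is uninformative. Repeat with mex67-5 rrp6Δ beside both single mutants, and confirm that the deletion raises the signal and a known repressor lowers it again. If either test fails, try a shorter shift or another assay.

In rrp6Δ alone, three hours at 37°C sharply lowers spliced RPL22B, for unknown reasons. The best harvest time is not established, so start with an empty-vector pilot at 15, 30, 60 and 120 minutes. Allow time for old cytoplasmic mRNA to clear. Its remaining fraction is roughly 2^(−t/h), for time t and half-life h.

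Measure spliced and unspliced RNA separately, since heat shifts their ratio without any added regulator, and loss of Rrp6 shifts it further at 37°C. Calculate repression as 1 − S(construct)/S(empty vector), where S is normalised spliced RNA from the same strain, temperature and time, and compare it with repression before the shift. Before calling the repression nuclear, confirm retention in the double mutant by in situ hybridisation.

When the export block leaves your target near the detection limit, use mex67-5 rrp6Δ if it passes both tests, and harvest while the empty-vector control still has ample spliced transcript.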